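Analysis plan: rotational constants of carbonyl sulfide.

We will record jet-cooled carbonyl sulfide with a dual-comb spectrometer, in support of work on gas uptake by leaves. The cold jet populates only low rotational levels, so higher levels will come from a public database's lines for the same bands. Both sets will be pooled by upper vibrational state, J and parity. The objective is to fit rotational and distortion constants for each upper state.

Before pooling, we will identify each database line in its parent list using only lower-state assignment, wavenumber and intensity. These can be intact while many P/Q/R labels are wrong, and direct pooling would then insert energies misplaced by one or two rotational spacings into the fit.

Conflicts will be resolved by finding which allowed, trusted upper level equals E″ + ν. We will correct branch and parity, retain the originals, and then pool. Because this fault is not established for our molecule, we will report its frequency and use the supplied labels if it is negligible.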